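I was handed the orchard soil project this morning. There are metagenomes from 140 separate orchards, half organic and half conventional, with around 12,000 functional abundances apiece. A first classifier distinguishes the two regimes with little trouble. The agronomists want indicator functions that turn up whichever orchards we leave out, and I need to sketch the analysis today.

I need steady rankings, since one miss disqualifies an indicator. SHAP could empty my consensus while predicting just as well, so I'll average Gini importances from 20 forests, reseeded with fresh validation subsets, within each of ten splits. I'll cut at the ranked curve's knee, refit for up to five rounds, and intersect each round's selections. These soils separate easily, so good AUC could conceal overpruning. A sparse list will send me back to earlier rounds. Reports on Gini's advantage conflict, so I'll also check SHAP's selection frequencies on those very splits.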